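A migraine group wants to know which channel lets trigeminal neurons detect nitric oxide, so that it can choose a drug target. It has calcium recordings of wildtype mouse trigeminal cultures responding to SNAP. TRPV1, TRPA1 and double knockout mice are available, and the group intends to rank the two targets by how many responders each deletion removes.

**1. The usual approach equates responses lost with the deleted channel's contribution. What is its flaw?**

Deletion may also weaken the partner. Cultured sensory neurons without TRPV1 can lose almost all their slow TRPA1 responses to SNAP while still responding to concentrated mustard oil. The ranking could therefore greatly exaggerate what an acute TRPV1 inhibitor would achieve.

**2. How can the group distinguish carrying a response from supporting it?**

It should compare knockouts with wildtype cells given 1 µM BCTC (TRPV1) or 100 µM AP-18 (TRPA1), starting three minutes before five minutes of SNAP. Slow responses that survive effective BCTC treatment but disappear with AP-18 or TRPV1 deletion suggest support. Recovery in TRPV1 knockouts after ten minutes of 100 µM forskolin and 50 µM m-3M3FBS strengthens that reading, provided sensitized double knockouts stay at background and respond to ATP.

**3. Must trigeminal neurons behave this way?**

No. The evidence is narrow, comes from dorsal root ganglia and is mixed across labs. Responses to lidocaine and hemin often survive TRPV1 deletion. The group should pilot its agonist in every genotype, measuring response size as well as frequency.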